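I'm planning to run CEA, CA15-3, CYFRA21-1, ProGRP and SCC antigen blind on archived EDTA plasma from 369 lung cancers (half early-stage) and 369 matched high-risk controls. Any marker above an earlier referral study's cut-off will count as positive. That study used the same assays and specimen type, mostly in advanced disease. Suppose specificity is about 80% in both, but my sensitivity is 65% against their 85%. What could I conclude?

Let's first put an interval on our result. With 369 cancers, 65% sensitivity has a 95% interval of roughly 60 to 70%, so chance is a poor explanation for a 20-point gap unless the earlier study was very small.

Now we ask who was tested. These markers generally rise with tumour burden, so small, localised cancers often stay below the cut-offs. If our advanced cases still give 85%, our early cases need only give 45% to produce 65% overall. That is entirely plausible for this panel. Specificity is measured in people without cancer, so it has no reason to move with stage.

Could storage have lowered our readings? Loss of analyte large enough to cost 20 points of sensitivity should also pull borderline controls below the cut-offs and raise specificity. With the same assays, the same specimen type and specificity still at 80%, that is an unlikely main explanation, provided our cases and controls were stored alike.

Histology could contribute too, since ProGRP mainly detects small-cell cancer and SCC antigen favours squamous tumours. But the panel covers the main types between its five markers, so we would need a marked shift in subtype mix to explain the whole gap. We can check that from the pathology records.

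We can conclude that the panel is less sensitive in our population, most likely because it contains more early disease. This is a spectrum effect, and it doesn't imply that either study's assays failed. We should report sensitivity by stage and histology, expecting advanced cases near 85% and early cases roughly around 45%. If the advanced cases also fall well short, we revisit storage and whether the original cut-offs were overfitted. Otherwise, missing about half of early cancers while flagging one in five controls makes this panel inadequate on its own for early detection.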